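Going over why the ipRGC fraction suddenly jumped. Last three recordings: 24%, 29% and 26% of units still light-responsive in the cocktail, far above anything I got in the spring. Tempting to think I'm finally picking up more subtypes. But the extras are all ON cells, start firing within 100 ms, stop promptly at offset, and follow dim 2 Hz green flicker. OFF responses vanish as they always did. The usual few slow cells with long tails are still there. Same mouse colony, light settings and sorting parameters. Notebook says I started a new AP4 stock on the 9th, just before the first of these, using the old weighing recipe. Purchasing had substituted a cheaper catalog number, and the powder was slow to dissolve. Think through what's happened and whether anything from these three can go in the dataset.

The extras are almost certainly rod/cone responses leaking through an incomplete ON block. They're too fast for melanopsin, and OFF responses still vanishing points to AP4.

1. Most likely I got DL-AP4 instead of L-AP4. The molecular weight is identical, so my recipe would give half the active drug. I'll check the bottle, including for the nearly inactive D form.
2. The powder may also not have fully dissolved. I'll look for sediment and remake the stock with about one equivalent of NaOH, checking the final pH.

Next prep, I'll apply the suspect cocktail, then switch to verified L-AP4 at my spring concentration for 20 minutes. The extras should disappear while the slow cells remain. Fully dissolved DL at double concentration would also do. If flicker responses survive, I'll check dilution and delivery.

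These three can't contribute ipRGC fractions or subtype claims. The slow cells are probably real ipRGCs, but residual synaptic input could alter their sensitivity and kinetics, so they stay out of the intrinsic response dataset too. Filtering by latency won't fix that. The pre-drug recordings remain usable, with those cells flagged as putative ipRGCs.

I'll mark everything made from this stock since the 9th, ask purchasing for no substitutions, and require loss of dim flicker responses before starting each melanopsin run.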